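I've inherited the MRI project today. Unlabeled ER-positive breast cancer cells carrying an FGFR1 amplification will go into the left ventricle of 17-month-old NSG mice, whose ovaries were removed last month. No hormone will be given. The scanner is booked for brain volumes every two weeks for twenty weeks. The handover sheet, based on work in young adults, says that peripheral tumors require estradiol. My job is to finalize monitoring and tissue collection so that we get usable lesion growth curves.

The line about peripheral tumors worries me, because it was established in young adults. Old mice can support this kind of cancer throughout the body as well as in the brain without estradiol, and last month's surgery gives me no assurance against that. I should assume that most of the cohort will develop systemic disease. With unlabeled cells and a head coil, I would see almost none of it until the animals became ill.

I'll add chest and abdominal scans, with a tumor-free mouse of the same age for reference, and log body lesions separately. Weight, body condition, breathing and mobility all need explicit humane limits. At necropsy I'll collect viscera and bones, along with spaced brain sections for blinded counts.

Body disease may cut the brain curves short, so I can't count on twenty weeks from every mouse. Age alone could take about a third of them.

My expectation rests largely on one similar line. A small aged pilot will show whether ours spreads this way and how many scans each mouse can realistically provide.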